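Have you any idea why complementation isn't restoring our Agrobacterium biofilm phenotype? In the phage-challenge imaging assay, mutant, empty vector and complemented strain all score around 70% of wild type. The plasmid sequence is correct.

My first guess is that the plasmid isn't giving the right expression, since it behaves just like the empty vector. However, a 30% deficit is modest, so first confirm that it holds across three independent experiments, against wild type carrying empty vector with matched antibiotic and starting OD.

A correct sequence doesn't guarantee expression. Check that the promoter works in Agrobacterium, that there is a ribosome binding site and that the annotated start is right. Use RT-qPCR under assay conditions, and titrate any inducer (roughly 0.1 to 1 mM IPTG for lac-based vectors). Plate cells from the final wells with and without selection to check retention. A single copy with its native promoter, delivered by mini-Tn7, solves most dosage and stability problems.

If expression is fine, suspect a polar effect, especially with an insertion in an operon. Measure the downstream transcripts, then supply the whole operon or make an in-frame deletion.

Otherwise, the defect may come from a second mutation or a different parent stock. Test two or three independent mutants against their direct parent, and sequence the genome if they disagree. Restoring the gene at its own locus is the decisive fallback, because a persisting defect must lie elsewhere.

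Include wells without phage and follow growth throughout. If the gap appears only with phage, compare plaquing efficiency, as you may be measuring susceptibility rather than attachment. Look at the images too, since heavy lysis can leave matrix-deficient cells in large aggregates that score as biofilm and could hide a partial rescue. This may not happen in Agrobacterium, so check a matrix-null strain with phage. If its aggregates are larger than wild-type colonies, exclude them with one maximum object area for all wells.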